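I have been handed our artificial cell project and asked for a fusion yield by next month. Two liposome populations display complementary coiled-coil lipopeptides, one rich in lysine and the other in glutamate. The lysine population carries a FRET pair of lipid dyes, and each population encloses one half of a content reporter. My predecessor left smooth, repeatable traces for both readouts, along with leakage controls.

All these traces share one probe placement, and my partners are different. With SNAREs, amplitudes can change greatly when placement is reversed. I don't know whether these peptides behave that way, and further replicates won't tell me.

I will move the lipid dyes to the glutamate population, exchange the content probes, and match size, lipid concentration, peptide incorporation and probe spectra. Then I will run both arrangements together across independent preparations and report each. If they agree, I can calibrate toward a yield. If they differ beyond preparation variability, neither number nor their average is my yield.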